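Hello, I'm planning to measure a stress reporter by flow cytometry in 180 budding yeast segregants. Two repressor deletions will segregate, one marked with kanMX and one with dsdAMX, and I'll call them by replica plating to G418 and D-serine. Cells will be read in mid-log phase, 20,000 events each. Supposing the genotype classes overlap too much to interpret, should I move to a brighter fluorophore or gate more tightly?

Before changing the measurement, ask how each sample earns its place in a class. Yours get there through an indirect test with no independent confirmation. When a test like that misfiles some samples, each class acquires a tail that looks like its neighbour, and the means move together. No improvement in the instrument removes that overlap, because the misplaced samples are being measured correctly.

In your cross, a repressor mutant filed as wild type would be a puzzling bright strain, and the reverse mistake would be a puzzling dim one. You might blame the reporter, or decide that the phenotype is incompletely penetrant.

I would look first at dsdAMX, since its plate calls can be wrong considerably more often than those of antibiotic markers. We don't know why, and there is too little evidence to predict your rate. Good parental controls and a 1:1 ratio wouldn't clear it.

Run colony PCR on all 180 cytometry stocks, since checking only the outliers would bias your corrections. A flanking primer, paired with one in the cassette and another in the native gene, should give a distinct size for each allele. Include the parents and a no-template control, and spot-check kanMX in about 30 strains. Retest conflicts from single colonies, leave unresolved genotypes missing, and replot the data you already have.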